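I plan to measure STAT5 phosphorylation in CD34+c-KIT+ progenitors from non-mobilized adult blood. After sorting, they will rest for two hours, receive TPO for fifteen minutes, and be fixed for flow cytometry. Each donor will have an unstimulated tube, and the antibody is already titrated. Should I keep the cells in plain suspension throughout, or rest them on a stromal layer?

Background staining would be most people's concern, but your titrated antibody and unstimulated tubes cover it. What catches my eye is the use of adult blood progenitors without supporting cells, since conditions that suit one source can fail to sustain another.

In dendritic cell cultures, these progenitors can fail to expand in cytokines alone and grow poorly on OP9-only stroma. Plating directly on irradiated human marrow mesenchymal stromal cells mixed 3:1 with OP9-hDLL1 can raise live yield about tenfold over OP9/OP9-hDLL1, probably through better growth support. Laboratories disagree, so check that locally if you ever grow them.

That problem needs an experiment that depends on multiplication, however, and your cells will be fixed within three hours. Use plain suspension. Rest them, stimulate, fix, and compare each sample with its unstimulated tube.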